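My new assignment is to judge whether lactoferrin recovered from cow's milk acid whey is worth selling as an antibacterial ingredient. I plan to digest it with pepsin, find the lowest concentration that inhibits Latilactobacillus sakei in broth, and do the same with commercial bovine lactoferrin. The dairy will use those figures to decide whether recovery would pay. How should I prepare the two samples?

My habit would be to finish at 80 °C for 15 min, but that could badly undervalue the whey. Bovine lactoferrin digests stopped that way are some twenty times weaker against at least one L. sakei strain than digests stopped by raising the pH. I don't know the gap for this material, so heating both samples needn't even preserve their ranking.

I will stop both by gradually adding 1 M NaOH to pH 8.0, check that a matching pepsin and salt blank allows growth, and base the valuation on those unheated digests.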